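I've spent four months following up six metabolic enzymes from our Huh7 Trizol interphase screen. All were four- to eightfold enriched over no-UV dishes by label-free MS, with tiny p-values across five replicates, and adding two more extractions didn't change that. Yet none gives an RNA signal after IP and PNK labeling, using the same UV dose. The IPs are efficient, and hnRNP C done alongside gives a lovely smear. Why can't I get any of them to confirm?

My best bet is that your screen mostly measured free enzyme. Interphases carry more uncrosslinked protein when crosslinked complexes are present, so separately extracted no-UV dishes underestimate background. Replicates reproduce that bias, and extra extractions don't eliminate it.

I'd consider two other causes:

1. Binding is real but rare or transient. hnRNP C crosslinks exceptionally well, so it says little about your detection limit. Use five to ten times more material and expose longer, with hnRNP C on a separate membrane. Include no-UV and IgG controls so you can trust a faint band.
2. The RNA is there but labels poorly. Overdigestion can leave stubs that PNK cannot reach, while underdigestion spreads signal up the lane. Titrate RNase I over a hundredfold range, and try 3' labeling by ligation after dephosphorylation.

Before any more IPs, split a washed, resolubilized UV interphase, treat half with RNase A/T1 and half with buffer, and run both directly on SDS-PAGE. Blot for all six enzymes, hnRNP C and β-tubulin as a negative control, alongside no-UV samples and 0.01%, 0.1% and 1% of input. Stain for RNA to confirm digestion. Free protein can mask a shift, so precipitate the complexes with lithium chloride and isopropanol from a chloroform emulsion (LEAP-RBP) rather than with methanol.

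Crosslinked RNA retards a protein, so RNase should strengthen a binder's band at its normal mass. A trace gain points to rare binding, while a substantial gain points to a labeling problem, or an IP antibody that misses the crosslinked form. A tagged version would test the latter. Equal bands mean mostly free protein. An unchanged or absent band doesn't exclude binding, but I'd shelve that enzyme.

Take only the best one or two that shift forward. If PNK stays blank, use denaturing silica capture (2C) with a western, or look for RNA-crosslinked peptides by MS. Bear in mind that a real but rare contact may have no function, so get that evidence before making mutants.

If you rescreen, mix equal amounts of SILAC-labeled UV and no-UV cells before extraction, so free protein from both is carried along equally.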